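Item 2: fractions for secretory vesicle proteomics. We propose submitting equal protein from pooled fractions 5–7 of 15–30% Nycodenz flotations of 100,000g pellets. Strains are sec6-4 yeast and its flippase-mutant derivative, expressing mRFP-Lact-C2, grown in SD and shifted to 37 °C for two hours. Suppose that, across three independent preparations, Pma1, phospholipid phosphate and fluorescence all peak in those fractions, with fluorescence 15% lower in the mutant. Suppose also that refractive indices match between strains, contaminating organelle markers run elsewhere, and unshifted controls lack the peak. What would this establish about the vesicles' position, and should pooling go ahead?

Lact-C2 reports accessible phosphatidylserine, which a flippase mutation could change. Fluorescence alone would therefore be an uncertain guide to where the mutant's vesicles run. Here, though, it coincides with Pma1, a membrane cargo, and with phospholipid phosphate, which measures membrane regardless of which leaflet a lipid occupies. Neither depends on probe binding, and all three peak together in three independent preparations.

Could the mutant's vesicles have shifted in density, so that the same fraction numbers collect different material? Matching refractive indices show that those fractions have the same densities, and cargo and lipid peak there in both strains. A substantial displacement of the main population would have moved those peaks.

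Might the peak be some other membrane? Pma1 and phosphatidylserine also occur in plasma membrane, but ordinary plasma membrane fragments should appear in unshifted cells too. The peak instead appears when the sec6-4 block is imposed, and contaminating organelle markers run elsewhere. Accumulated secretory vesicles are much the best explanation, although this does not establish absolute purity or recovery of every vesicle class.

How, then, could the proteomics still mislead? The remaining candidate is the 15% fluorescence deficit, which might reflect fewer vesicles, less exposed phosphatidylserine or less probe. These observations do not distinguish those explanations, so the deficit is not by itself evidence of altered lipid asymmetry. But none of them changes which fractions to collect. Submitting equal protein compensates for a modest difference in yield, and fluorescence is not being used to normalise the samples. The comparison will describe relative protein composition, so any real change in cargo or lipid-dependent protein recruitment is part of what it is meant to detect. Resolving the deficit first would delay submission without altering the pool.

On the stated results, the main population of accumulated Pma1-bearing secretory vesicles lies in fractions 5–7 in both strains, at the same buoyant density within the resolution of the gradient. Pooling should go ahead, with equal protein submitted as proposed.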